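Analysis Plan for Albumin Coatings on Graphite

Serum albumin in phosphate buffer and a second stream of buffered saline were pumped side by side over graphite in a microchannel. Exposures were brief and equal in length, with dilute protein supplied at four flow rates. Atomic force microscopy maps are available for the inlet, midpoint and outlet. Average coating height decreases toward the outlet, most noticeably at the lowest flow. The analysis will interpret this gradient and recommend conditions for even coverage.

Albumin attaches by adsorption, so there is no reactive intermediate for a byproduct to destroy. In diazonium/iodide grafting, similar downstream thinning could signal iodine scavenging radicals and would prompt a search for an intermediate flow. That cause is absent here, and we will use the standard interpretation that upstream adsorption depletes protein near the wall.

We will plot average height against position for each flow and fit a transport model with diffusion and saturable adsorption. We will then increase protein supply or exposure until predicted outlet coverage matches the inlet, and confirm this on a fresh sample.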